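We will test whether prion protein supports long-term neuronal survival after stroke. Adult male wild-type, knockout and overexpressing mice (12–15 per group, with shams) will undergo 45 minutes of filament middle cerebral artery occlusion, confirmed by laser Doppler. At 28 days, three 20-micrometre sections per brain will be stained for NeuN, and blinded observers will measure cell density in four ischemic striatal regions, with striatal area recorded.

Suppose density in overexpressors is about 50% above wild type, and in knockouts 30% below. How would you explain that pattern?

What I am counting is NeuN-positive cells per unit area, so I need to ask whether that could vary by genotype if prion protein saved no neurons at all.

Neurons born after the stroke also express NeuN, and prion protein could plausibly affect their production. However, few neuroblasts reaching the striatum mature and survive, and they replace roughly a percent or less of the lost neurons. Even if only a fifth of the original neurons remained in wild types, a 50% gain would require replacing a tenth of the original population. Neurogenesis falls far short of that. Nor is temporary loss of NeuN staining in injured cells likely to matter much by 28 days.

I also wonder about shrinkage, which packs survivors closer together. To produce the gain alone, the overexpressors' sampled tissue would have to be about a third smaller than in wild types, which the recorded striatal areas should reveal. More damaged striata usually shrink more, so atrophy would more probably narrow these differences. The shams will show whether the genotypes simply start with different densities.

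I would therefore explain the pattern as prion protein supporting neuronal survival in proportion to its expression, with loss and excess acting in opposite directions. Given similar sham densities and Doppler reductions, and areas that do not contradict it, that reading stands. The 28-day count shows a lasting benefit, although it cannot say whether the neurons were spared during the acute injury or over the following weeks.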